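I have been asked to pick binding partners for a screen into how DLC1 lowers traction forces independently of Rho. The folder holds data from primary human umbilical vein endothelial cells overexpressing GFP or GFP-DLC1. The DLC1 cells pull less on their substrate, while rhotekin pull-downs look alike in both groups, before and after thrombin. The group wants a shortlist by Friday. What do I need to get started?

First I need to measure active Rho at the basal membrane, because "independently of Rho" rests entirely on lysates. In endothelium, DLC1 can block the basal response while total RhoA-GTP rises normally. We could spend months explaining a false negative.

I will coexpress dT-2xrGBD, which relocates to endogenous Rho-GTP, with GFP, GFP-DLC1 or catalytically dead DLC1-R677E. The mutant may act as a dominant negative, so I need GFP too. With cells on fibronectin-coated glass, I will take total internal reflection fluorescence (TIRF) images every 10 seconds, from 3 minutes before thrombin until 12 minutes after. Each footprint's background-subtracted mean gets divided by its prestimulus mean, and I will compare constructs at 2 minutes across at least three experiments. Evidence for the effect's size is thin, so a pilot will set my cell numbers.

If only wild-type DLC1 flattens the trace, it does restrain Rho, and the screen needs a new premise. That would leave resting activity unsettled, since normalization erases baseline differences. On Friday I will propose this imaging before we order anything.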